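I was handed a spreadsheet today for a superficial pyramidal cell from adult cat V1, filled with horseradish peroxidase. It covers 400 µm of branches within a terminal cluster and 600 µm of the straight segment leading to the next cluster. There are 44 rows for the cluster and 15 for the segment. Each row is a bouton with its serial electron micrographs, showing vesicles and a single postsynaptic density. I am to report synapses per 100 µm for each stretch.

Can I take one row as one synapse? That would go wrong if the rows were simply swellings seen by light microscopy. On the straight segments of these axons, roughly half of such swellings have mitochondria but no vesicles. In that case I would multiply the segment count by about 0.55 and leave the cluster count essentially alone.

Here, though, every entry has vesicles and a postsynaptic density in serial sections. A bulge containing only mitochondria could not have earned a row. Scaling the 15 down would throw away synapses that someone has actually seen. Each bouton also has just one density, so I have no multiple contacts to add.

Ordinary division will do. For the cluster, 44 divided by 400 µm gives 11 synapses per 100 µm. For the straight segment, 15 divided by 600 µm gives 2.5 per 100 µm. I will send those values with the counts and lengths, noting that they describe verified synapses on two stretches of a single axon.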